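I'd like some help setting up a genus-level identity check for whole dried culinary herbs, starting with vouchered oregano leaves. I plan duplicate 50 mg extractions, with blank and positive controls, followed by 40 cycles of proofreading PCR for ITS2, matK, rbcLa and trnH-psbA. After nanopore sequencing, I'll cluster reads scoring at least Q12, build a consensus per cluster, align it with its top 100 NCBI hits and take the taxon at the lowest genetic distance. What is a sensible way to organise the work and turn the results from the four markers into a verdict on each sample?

Your main interpretive question is whether oregano could be mistaken for a relative such as mint or thyme. Individual Q12 reads can contain up to about 6% errors, but a consensus from dozens of reads removes most of them. The remaining homopolymer errors are unlikely to erase the differences between Origanum and Mentha across ITS2 and trnH-psbA. Conserved rbcLa, and sometimes matK, may give ties, and an occasional NCBI entry is mislabelled. These problems could upset one marker, but are unlikely to produce the same wrong genus across several.

Dried oregano also contains phenolics that can inhibit PCR. This usually shows up as a missing band, so it costs you a marker without changing the identity. Use an inhibitor-removing extraction and try a tenfold template dilution if needed.

Your plan is sound for genus identification. Run the vouchered leaves first, keep extraction and PCR setup apart from amplified products, amplify each marker separately, and index the duplicates separately. Sequence the blanks too, and choose a positive control unrelated to your herbs. For each cluster, record its read count, best genus, distance and margin over the next genus. As rough starting thresholds, require 50 reads per consensus and about 98% identity over most of the amplicon, then tune these on the vouchers. Treat ties as unresolved and check surprising hits against vouchered sequences.

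Call a sample confirmed when the dominant clusters of at least two markers, including ITS2 or trnH-psbA, give the expected genus in both extractions, with clean controls and no well-supported conflict. Failed or tied markers abstain. Call it a mismatch when another genus meets that standard instead, and otherwise repeat it as inconclusive. Report reproducible minor genera separately, without treating read shares as weight fractions. Your vouchered oregano should come out as Origanum.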